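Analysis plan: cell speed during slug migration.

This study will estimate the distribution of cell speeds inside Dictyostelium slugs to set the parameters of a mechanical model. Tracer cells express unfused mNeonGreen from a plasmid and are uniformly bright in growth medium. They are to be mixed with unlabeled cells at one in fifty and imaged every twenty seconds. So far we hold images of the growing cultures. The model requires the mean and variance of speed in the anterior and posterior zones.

A track arises only when a tracer stays fluorescent through development. Unfused mNeonGreen has a free C-terminus and can become undetectable in most slug cells. The remainder would resemble the intended sparse label, although their speeds might not represent the population.

We will therefore make the tracer with Achilles, which stays bright on its own and can be imaged at 488 nm through a GFP filter. We will use coaA for more uniform expression, though that promoter alone would not save mNeonGreen.

Because reports of the loss conflict, we will first develop each tracer undiluted, with identical vector, promoter and imaging. For each, we will sample both zones of about ten slugs and divide median slug intensity by median growing-cell intensity, after background subtraction. A much smaller quotient for mNeonGreen will indicate that the loss occurs in our strain.

Mixing will begin once whole Achilles slugs show broad labeling without aggregates. Speed will be displacement divided by frame interval, with zone means and variances calculated per slug and uncertainty estimated by resampling slugs.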